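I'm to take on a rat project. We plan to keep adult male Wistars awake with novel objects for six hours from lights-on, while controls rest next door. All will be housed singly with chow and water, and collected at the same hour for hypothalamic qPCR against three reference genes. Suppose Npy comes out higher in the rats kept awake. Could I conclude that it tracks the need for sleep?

I should list what else those six hours change. One group will be moving about when it would normally lie still, and whether it eats enough to pay for that is left to the animal. Whenever a treatment alters demand and leaves supply to choice, the groups can end up with different reserves, and any tissue that monitors reserves will report the difference.

Here the demand is extra waking, and Npy is a textbook hunger signal. Underfed rats could give me exactly this rise, and I'd credit it to sleep. So I could only say that the procedure raises Npy.

Mice kept awake over these hours can lose about 5% of their weight with chow in reach. Labs disagree, though, with intake unchanged or more than doubled, and for rats I have only a suspicion to check.

I'll first measure intake in both groups, allowing for spillage, and compare each rat's final weight with its own mean at that hour on two baseline days. If they eat extra, I'll match intake or take food from both groups, still watching weight, since they could be in deficit anyway. If weight falls, pair-feeding won't be enough. I'll add rats fasted to a similar loss, record that they sleep, and collect everyone without refeeding. Npy stays a good candidate only if the deprived rats differ from both the fed and the fasted sleepers.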